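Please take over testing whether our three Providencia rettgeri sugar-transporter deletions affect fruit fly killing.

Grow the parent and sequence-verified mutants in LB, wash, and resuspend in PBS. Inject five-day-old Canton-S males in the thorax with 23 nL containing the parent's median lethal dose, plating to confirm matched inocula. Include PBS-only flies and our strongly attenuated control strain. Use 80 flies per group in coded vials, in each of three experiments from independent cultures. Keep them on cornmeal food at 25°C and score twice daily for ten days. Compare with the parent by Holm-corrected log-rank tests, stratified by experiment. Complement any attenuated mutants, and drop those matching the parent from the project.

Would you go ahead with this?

Because mutants matching the parent will be dropped, the main concern is whether the assay could hide a real effect. An overwhelming inoculum could do so by killing every fly regardless of genotype. Here the parent's median lethal dose leaves room for survival to move either way, and plating checks that any difference is not simply a dosing error. With 240 flies per group, a rough estimate is that survival shifts of about fifteen percentage points should be detectable.

The nutritional setting could also matter. LB contains little sugar, so transporter mutants are unlikely to start at a disadvantage, and washing removes residual medium. The cornmeal food does not directly supply bacteria injected into the thorax, which must use nutrients within the host. Injection bypasses the gut, but that only confines the conclusion to systemic infection.

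Overlapping transporters might compensate for a deletion. That would undermine a claim that the sugar is irrelevant, but the question is whether each deletion changes killing, and a compensated deletion is a valid negative. Conversely, attenuation could arise from effects on neighbouring genes or a secondary mutation, which the planned complementation addresses.

The PBS group reveals deaths from wounding, while the attenuated strain shows that reduced virulence can be seen. Ten days of twice-daily scoring should cover acute killing by P. rettgeri. Survivors may remain chronically infected, but clearance is not the outcome being tested.

None of these risks warrants a change, so go ahead as planned. Confidence is reasonably high that a substantial effect on killing would be found, with some remaining risk of discarding a mutant whose effect is small.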